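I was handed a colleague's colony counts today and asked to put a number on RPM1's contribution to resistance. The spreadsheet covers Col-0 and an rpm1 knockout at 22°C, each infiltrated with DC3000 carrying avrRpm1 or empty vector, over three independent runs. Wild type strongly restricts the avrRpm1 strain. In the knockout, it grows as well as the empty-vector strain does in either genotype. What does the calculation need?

Could a backup be hiding the effect? That happens with Columbia rps4 knockouts, which can stay resistant at 22°C, partly through SNC1, yet become susceptible at 24°C. Reports differ among labs, so I would check both temperatures myself if this mutant were still protected.

But it has already lost all protection, leaving nothing for warming to uncover. I'll use these counts. For each genotype and run, I'll subtract the mean log10 effector count from the empty-vector mean, then report wild type's gap minus the knockout's, with uncertainty, for Col-0 at 22°C.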